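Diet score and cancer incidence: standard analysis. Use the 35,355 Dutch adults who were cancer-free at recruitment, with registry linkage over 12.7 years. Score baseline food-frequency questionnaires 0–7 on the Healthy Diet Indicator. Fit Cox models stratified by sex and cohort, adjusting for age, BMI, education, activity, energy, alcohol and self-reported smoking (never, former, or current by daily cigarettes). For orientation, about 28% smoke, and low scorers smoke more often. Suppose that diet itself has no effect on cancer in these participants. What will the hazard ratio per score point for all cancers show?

I picture a participant's airway, which experiences every puff over decades, while the model sees one baseline answer. Two people reporting the same daily cigarettes may differ in duration, inhalation and whether they later quit. If low scorers receive more smoke within each category, a good diet will look slightly protective.

How much could that contribute? Suppose, roughly, that smoking prevalence falls by three percentage points per score point and that smoking doubles total cancer risk. With 28% smoking, the unadjusted bias would be about 0.03/1.28, or a little over 2% per point. Adjusting for status and daily amount should remove most of that, leaving perhaps 0.5%. The residue would matter more for lung cancer, but all cancers include many breast, prostate and bowel tumours with much weaker links to tobacco. A convincing false benefit would need residual bias exceeding my entire unadjusted estimate.

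I therefore expect a hazard ratio of about 0.99–1.00 per point. Assuming roughly 3,000 cancers and a score standard deviation a little above one, the 95% interval would extend about 0.03 either side and most likely include 1. The analysis should correctly show no clear association.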